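In mice with rare, transferred precursor B cells, a high-affinity soluble HIV Env apex trimer in Sigma adjuvant barely primes when injected intramuscularly. The same dose given intraperitoneally recruits those precursors into lasting splenic germinal centers and induces specific IgG. Intramuscular mRNA-LNP encoding membrane-bound trimer primes well, so injecting both formats into muscle looks fair but can make a working protein seem inactive.

**How should I test whether my protein can prime?**

Use the intraperitoneal route. Dilute 10 μg of trimer in 100 μL of PBS and mix 1:1 with Sigma adjuvant for at least 25 minutes. Inject all 200 μL, then measure transferred cells in splenic germinal centers and epitope-specific serum IgG. This regimen works, although it has not been compared side by side with intramuscular protein.

**Why does intramuscular protein fail?**

One untested explanation is that the trimer loses its intact apex after injection into muscle. Alternatively, too few precursors may meet enough antigen in the draining lymph nodes. Intraperitoneal testing is useful either way.

**Does route matter for my protein?**

Before rejecting a new protein after intramuscular failure, give the same batch and dose by each route at your intended precursor frequency, including adjuvant-only controls. Around day 13, measure epitope-specific serum IgG and transferred germinal center cells in spleen and draining nodes. If only intraperitoneal injection works, use it and report the intramuscular limitation. If intramuscular injection primes well, keep routes matched. Failure by both routes is inconclusive: check the protein and transfer, then repeat with about 100 precursors per million. This detects a route effect, not its cause.

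**How far does this hold?**

The effect is established for one dose of ApexGT5 trimer (KD about 70 nM) in Sigma adjuvant, in mice with about ten PCT64 precursors per million B cells. Even intraperitoneal responses are poor with tenfold fewer precursors or a few-fold weaker binding, so such negatives do not prove the protein inactive. With other trimers, adjuvants or species, intramuscular delivery may work or fail.

**When should I keep routes matched?**

Use the same working route and tissue when ranking soluble trimers or testing adjuvants or membrane anchoring, because mixed routes compare only whole regimens. When choosing an intramuscular formulation, inject every candidate intramuscularly and treat failure as real for that regimen in that model. When asking whether the protein can prime at all, inject it intraperitoneally and read the spleen.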